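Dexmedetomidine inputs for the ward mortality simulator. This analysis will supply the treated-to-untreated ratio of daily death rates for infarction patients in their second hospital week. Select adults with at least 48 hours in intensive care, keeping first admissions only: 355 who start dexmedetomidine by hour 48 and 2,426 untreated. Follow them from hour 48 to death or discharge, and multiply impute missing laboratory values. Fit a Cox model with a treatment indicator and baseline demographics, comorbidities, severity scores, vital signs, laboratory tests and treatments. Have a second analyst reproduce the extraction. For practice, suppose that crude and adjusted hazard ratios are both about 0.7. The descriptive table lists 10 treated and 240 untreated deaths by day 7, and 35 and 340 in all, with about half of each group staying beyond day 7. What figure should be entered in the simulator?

Let's imagine that the simulator gets week two wrong, although the extraction was reproduced and the crude and adjusted ratios agreed. What could those checks miss? They tell us that the data were pulled consistently and that measured covariates barely move the estimate. Neither tells us whether one hazard ratio holds throughout the stay. Our 0.7 averages over all follow-up, weighted towards the times when most deaths occur, so we can only use it for week two if the ratio is reasonably stable.

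We can check that from the table. By day 7 we have 10 deaths among 355 treated patients, or 2.8%, against 240 among 2,426 untreated, or 9.9%. That gives a ratio near 0.3. Subtracting leaves 25 treated and 100 untreated deaths after day 7. With half of each group still in hospital, our denominators are about 178 and 1,213, giving 14% against 8.2%, a ratio of about 1.7. So the association reverses. With 25 treated deaths, a rough 95% interval is 1.1 to 2.6, well clear of 0.7.

Could length of stay explain this? We have used patients instead of patient-days, and some of those deaths will fall after day 14. That could shift our figure, but to bring the late rate ratio down to 0.7, treated patients would need remaining stays about 2.4 times as long. That seems unlikely when similar fractions stay beyond day 7.

We should enter about 1.7 as a provisional figure, since 0.7 would probably point the simulator in the wrong direction. For the final input, we take patients alive and in hospital at the end of day 7, follow them to death, discharge or day 14, and use the adjusted ratio for that interval with its uncertainty. We shouldn't read it as proof of late drug harm, because postponed deaths or a frailer surviving treated group could produce the same reversal.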